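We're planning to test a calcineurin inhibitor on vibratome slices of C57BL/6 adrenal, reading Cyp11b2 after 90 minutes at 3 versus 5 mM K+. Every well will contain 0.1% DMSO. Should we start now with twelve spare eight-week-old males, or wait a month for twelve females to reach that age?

Solvent effects often cause concern, but your DMSO is equal throughout. More consequential is letting availability pick the donors for a suppression experiment. Tissue from different donors needn't be equally responsive outside the body, and a drug can't visibly block a rise that isn't happening.

In perifused adrenal quarters, your potassium step roughly doubles Cyp11b2 in females and gives no detectable increase in males. This is unexplained and rests on little data, so for slices it is a suspicion. If it holds, starting now would make your inhibitor look ineffective.

Wait for the females. Feed them potassium-deficient chow overnight, as in the fragment method, though it may prove dispensable. Begin with vehicle-treated slices and look for about a one-cycle shift, which 10 nM tacrolimus should remove. Use males for drug testing only after you have found a stimulus that works in their slices, with female slices alongside as positive controls.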